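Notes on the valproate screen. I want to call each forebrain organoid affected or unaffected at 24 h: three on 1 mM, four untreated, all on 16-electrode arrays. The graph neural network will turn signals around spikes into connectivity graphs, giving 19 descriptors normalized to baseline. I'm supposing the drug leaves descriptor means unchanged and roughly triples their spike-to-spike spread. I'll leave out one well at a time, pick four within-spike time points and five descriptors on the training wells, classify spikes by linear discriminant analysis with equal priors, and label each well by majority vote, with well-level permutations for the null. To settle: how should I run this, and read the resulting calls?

Could the calls depend on the classifier? Here they will. Linear discriminant analysis separates means and assumes a shared covariance. With equal means, its boundary follows sampling noise, so roughly half of each well's spikes fall on either side and the votes are near chance. Tripled spread requires a rule that responds to distance from the centre.

Prespecify regularized quadratic discriminant analysis, or classify wells by their log variance relative to baseline. Select features by spread within each training fold, and repeat everything for all 35 label assignments (smallest p about 0.03). Switch before running, because the linear calls would be uninformative, and "unaffected" would not mean valproate did nothing.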